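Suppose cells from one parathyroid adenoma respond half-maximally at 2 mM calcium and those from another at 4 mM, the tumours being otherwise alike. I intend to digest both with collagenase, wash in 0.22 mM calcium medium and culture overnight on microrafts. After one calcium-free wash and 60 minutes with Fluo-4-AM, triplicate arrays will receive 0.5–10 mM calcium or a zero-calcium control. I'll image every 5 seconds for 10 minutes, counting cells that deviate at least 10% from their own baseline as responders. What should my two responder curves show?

Let's follow the signal from receptor to responder count. Collagenase could damage surface receptors, and culture can reduce their expression, but overnight recovery is short and both tumours get the same treatment. We would need substantial or unequal loss to erase a twofold difference, and nothing here suggests that.

Next, receptor activation releases stored calcium into the cytosol. Could those stores have leaked away beforehand? Prolonged chelation would drain them, but one calcium-free wash removes little. If we load in low-calcium buffer without EGTA, enough should remain, and the added calcium also supports influx. Meanwhile, Fluo-4-AM is cleaved and trapped. Some dye escapes or bleaches, but normalising each cell handles loading differences, and the zero-calcium arrays reveal drift. Five-second frames should capture responses lasting tens of seconds.

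Finally, we turn fluorescence into yes or no, leaving amplitude behind. A cell can cross 10% well before its own half-maximum. As a rough illustration, with a maximal doubling of fluorescence and a Hill coefficient of three, it crosses at about half its half-maximal concentration. That moves both curves by the same factor in otherwise similar tumours.

We should therefore see two rising sigmoid curves, starting near the control rate and approaching similar plateaus, probably below 100%, with the second shifted about twofold to the right. The midpoints should be near 2 and 4 mM if those values describe cell recruitment, and proportionally lower if they describe signal amplitude. The gap should be widest between the midpoints and largely closed by 10 mM.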